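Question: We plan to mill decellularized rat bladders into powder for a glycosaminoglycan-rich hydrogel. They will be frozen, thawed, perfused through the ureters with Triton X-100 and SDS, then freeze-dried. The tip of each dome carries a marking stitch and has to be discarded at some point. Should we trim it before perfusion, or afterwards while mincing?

Best answer: Your timing decides whether you pump through an open channel or into a nearly closed bag. A bag stretches and exchanges its contents slowly, which probably loosens what you want to keep and lets what you want removed settle back.

With the tip on, everything must leave through the urethra, and the bladder fills. In rat bladders that costs roughly three quarters of the glycosaminoglycans and half the collagen, and leaves two to three times more DNA. Milling makes shape irrelevant, but it can't restore those ingredients to your gel.

Trim first, taking enough apex for fluid to escape without backpressure. Feed both ureters at a pump rate of 3 ml/min with 1% Triton for 6 hours, water for 1 hour and 1% SDS for 2 hours, then rinse for 24 hours. Widen the hole whenever liquid collects inside.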